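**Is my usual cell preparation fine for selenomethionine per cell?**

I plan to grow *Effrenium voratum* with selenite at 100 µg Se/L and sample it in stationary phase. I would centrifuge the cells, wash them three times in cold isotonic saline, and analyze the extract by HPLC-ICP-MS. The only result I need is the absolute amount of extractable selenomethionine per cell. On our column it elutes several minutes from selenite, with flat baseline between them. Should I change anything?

No, your preparation suits that measurement. The choice of wash becomes a problem when someone reports extract selenite as intracellular, calculates an organic percentage, or measures a peak crowded by selenite. Plain saline leaves more selenite in the extract than saline containing 25 mM phosphate, so all of those results can shift with the wash.

You want an absolute amount of an organic compound that is well resolved from selenite. Organic selenium changes little between the washes, and leftover selenite enters neither your peak area nor your denominator. Wherever that selenite comes from, it has no route into your answer.

Harvest at 5,700 × g for 20 minutes at 4 °C. Wash three times in ice-cold 0.6 M NaCl with 2.38 mM NaHCO₃ at pH 7.5, spinning at 3,800 × g for 10 minutes at 4 °C. Count the recovered cells, extract them, and quantify selenomethionine against standards. Divide the amount by the cell count and report it as planned.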